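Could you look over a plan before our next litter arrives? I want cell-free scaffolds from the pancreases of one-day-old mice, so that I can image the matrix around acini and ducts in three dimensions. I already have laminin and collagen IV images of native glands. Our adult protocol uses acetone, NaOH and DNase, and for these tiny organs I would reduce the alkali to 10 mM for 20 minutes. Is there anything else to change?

Crosslink each gland while its cells are intact, before the acetone. Newborn matrix can collapse once emptied, even with brief, dilute NaOH. Agitate freshly dissected tissue for 5 minutes at room temperature in fresh 5 mM EDC, a water-soluble carbodiimide, in 0.1 M MES, pH 4.7. Rinse thoroughly with ultrapure water, then continue as planned. This short treatment preserves lobules and basement membranes while still letting you remove the cells. Compare treated and untreated scaffolds with your native images, looking for open acini and continuous laminin, and confirm that nuclei and E-cadherin are gone.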